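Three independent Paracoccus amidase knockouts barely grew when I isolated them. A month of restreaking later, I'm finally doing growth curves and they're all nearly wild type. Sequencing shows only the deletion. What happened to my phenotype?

Most likely your lines adapted during restreaking. Amidase mutants can lose much of their growth and chaining defect within about five passages, with no suppressor detectable by sequencing. The initial sickness is therefore your best guide to the deletion's effect, though the cause of recovery is uncertain.

1. The cells may have adapted physiologically, perhaps through altered protein expression.
2. Suppressors can escape sequencing. A check of the locus won't see them, and routine whole-genome variant calling often misses insertion sequences, amplifications and mixed populations. Compare genome reads with the parent's for coverage changes, new junctions and minority variants, using long reads if needed. The same gene or pathway hit independently would be strong evidence.
3. The conditions may differ. Envelope mutants can be sensitive to salt, selection antibiotics or counterselection sucrose, and may behave differently in broth and on agar. Retest on the exact isolation medium.

The quickest test is to spot dilutions of the current lines, the parent and any early frozen stocks on both the isolation and current media. If only early stocks are sick, the lines adapted, genetically or otherwise. If sickness follows the medium, it's the conditions. Look for chains under the microscope too, since normal OD curves can hide a separation defect. Mount gently and include clumps, as the longest chains may vanish while short ones persist.

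Without early stocks, remake the deletion, then freeze and measure several isolates immediately, starting on plates. Passage them and the parent as often as before, and compare early and late stocks side by side. Complement to tie the defect to the gene, and report both states with passage numbers. If the mutant is too sick to keep stable, delete the gene with an inducible copy present and study depletion.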